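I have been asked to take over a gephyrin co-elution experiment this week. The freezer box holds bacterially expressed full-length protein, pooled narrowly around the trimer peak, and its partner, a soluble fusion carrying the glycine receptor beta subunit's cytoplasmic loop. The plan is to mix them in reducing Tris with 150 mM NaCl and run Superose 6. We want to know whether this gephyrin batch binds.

The partner here is the receptor loop, which binds gephyrin trimers without added lipid. I would worry about this pool if I were building the large complex with SH3-lacking collybistin, since that takes higher gephyrin oligomers or brain lipids, ideally both. There is no collybistin in my experiment, so I will follow the plan as written. I will run each protein alone, run the mixture at matching concentrations, and check the fractions on a gel. If the loop fusion moves into the gephyrin peak only in the mixture, I will read that as binding.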